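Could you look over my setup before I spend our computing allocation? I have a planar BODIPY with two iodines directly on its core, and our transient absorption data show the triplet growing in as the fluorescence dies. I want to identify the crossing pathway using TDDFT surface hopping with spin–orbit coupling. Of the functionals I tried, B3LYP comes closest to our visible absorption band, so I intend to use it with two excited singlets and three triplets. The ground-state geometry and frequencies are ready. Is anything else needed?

Trajectories launched now could give you the wrong pathway and timescale. Your five states are probably all ππ*, coupled by only a few cm⁻¹. Their strong partners, with couplings of hundreds of cm⁻¹ or more, are excitations from iodine's in-plane lone pairs (nπ*), roughly 2 eV above S1. Simply adding roots will not fix this, because B3LYP can put these charge-transfer states over 1 eV too low. Mixing goes roughly as (coupling/gap)², so halving a gap quadruples it.

1. Run ADC(2) at your geometry for about ten singlets and ten triplets. Keep adding roots until you see both iodines' nπ* states and the lowest C–I antibonding excitations, πσ* and nσ*.

2. Repeat with your candidates, adding M06-2X and BHLYP, which have about 50% exact exchange. Keep the triple-zeta basis and iodine pseudopotential identical, and use the Tamm–Dancoff approximation if your trajectories will.

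3. Pair states by orbital character. List energy, order, coupling and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. The nπ* states appear as nearly degenerate singlet–triplet pairs with Λ below 0.3.

4. Make the decisive cut by discarding every functional that puts nπ* or σ* states far too low. Rank the remainder on singlet and triplet energies and ordering. Tolerate an S1 that is 0.4 eV or more too high if you must, and keep B3LYP for a separate absorption spectrum.

5. Propagate enough states to include the strongly coupled high ones. That might mean six excited singlets and ten triplets, but your table decides.

6. Recheck energies and couplings toward the excited-state minimum, with ADC(2) if affordable, and along out-of-plane bends, which mix iodine character into the ππ* states.

The evidence behind this advice is narrow, and you should not expect close agreement with ADC(2). To learn how much the functional changes your crossing time, run trajectories with a second one.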